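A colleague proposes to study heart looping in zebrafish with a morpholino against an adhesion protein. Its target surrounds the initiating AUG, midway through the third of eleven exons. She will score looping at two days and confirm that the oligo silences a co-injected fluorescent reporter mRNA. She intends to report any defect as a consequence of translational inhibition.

The reporter is never spliced, so it misses a competing explanation. In zebrafish, an AUG morpholino within an internal exon can cause that exon to be skipped.

She should verify the genomic position and run RT-PCR between exons 2 and 4 at her working dose, also checking the adjacent introns for retention. She needs DNase-treated RNA, control-injected clutchmates and a control omitting reverse transcriptase. Any enriched abnormal product should be sequenced and reported as a splicing block, with translation possibly blocked too. I would approve the plan once this check is added.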